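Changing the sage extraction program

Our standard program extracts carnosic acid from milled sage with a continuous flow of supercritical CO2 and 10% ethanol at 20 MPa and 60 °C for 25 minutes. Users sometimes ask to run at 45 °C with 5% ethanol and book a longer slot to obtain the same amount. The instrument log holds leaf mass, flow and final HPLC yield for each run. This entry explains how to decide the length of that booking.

1. Measure the proposed program's own time course, collecting fractions for at least 50 minutes, and do likewise for the standard. Milder settings may stall at a lower yield, which extrapolating from logged totals would miss. They may instead nearly catch up. Findings vary between labs, so check with our sage.
2. Graph calibrated, cumulative mg/g against F = flow × time / leaf mass. Percent-of-final plots force both programs to end at the same height.
3. Fit Y = A × (1 − exp(−kF)) independently for each program. Borrowing the standard's plateau A can greatly inflate the forecast.
4. Multiply the 25-minute yield ratio by the milder program's own gain from extra time to predict relative recovery. Allow about 1.1 for doubling only if its curve is flat, since a rising curve can give far more.
5. Rerun the spent leaf on the standard program, because new product exposes incomplete extraction.
6. If recovery falls short, adjust ethanol and temperature jointly, as their effects interact. Pick a high plateau and book just enough time to approach it.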